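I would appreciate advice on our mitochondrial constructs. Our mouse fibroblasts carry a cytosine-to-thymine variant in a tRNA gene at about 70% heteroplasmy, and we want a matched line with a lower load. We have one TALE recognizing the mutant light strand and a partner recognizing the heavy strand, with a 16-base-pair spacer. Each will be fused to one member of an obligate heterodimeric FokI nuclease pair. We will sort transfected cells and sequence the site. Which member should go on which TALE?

Either assignment is reasonable, so use whichever suits your existing backbones.

Assignment deserves care when the TALEs carry the halves of a cytosine deaminase split at G1333. That enzyme changes a base on one strand, and its orientation influences which strand it acts on. For a central target, you would put the C-terminal half on the TALE recognizing the strand opposite the cytosine.

Your TALEs carry FokI, which dimerizes and cuts both strands. The broken mitochondrial genomes are mostly degraded, so there is no edited strand to select. Discrimination comes from your TALE binding the mutant allele better than the wild type.

Go ahead in the usual way. Give each monomer a mitochondrial targeting signal and one of the two complementary FokI domains. Cotransfect them, sort cells expressing both, and compare heteroplasmy with mock-transfected and single-monomer controls. Measure mitochondrial DNA copy number too, because cutting can deplete it temporarily, and let it recover before phenotyping. If the mutant load is still too high, repeat the treatment.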